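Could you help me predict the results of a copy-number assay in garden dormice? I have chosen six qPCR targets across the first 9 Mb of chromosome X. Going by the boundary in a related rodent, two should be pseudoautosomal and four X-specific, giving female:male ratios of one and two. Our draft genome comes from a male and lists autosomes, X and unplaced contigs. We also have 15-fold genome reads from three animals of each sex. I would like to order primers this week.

Allow for a third ratio, which is zero. Your male's Y sequence may have been assembled into X, possibly megabases of it, and a borrowed boundary cannot reveal that. Classify the targets from your reads before ordering.

1. Divide each animal's depth by its autosomal depth. Keep positions with no reads, because demanding coverage in both sexes erases the evidence.

2. Plot each sex in windows along all chromosomes, widening the windows until autosomal ratios settle. An average over X would conceal a misplaced block.

3. Calculate female/male depth around each target. Near two means X-specific, with normalised female Ct one cycle earlier. Near one means pseudoautosomal or autosomal, with equal Ct. Below about 0.3 means candidate Y, with no specific female product expected.

4. Check that the pattern holds in every animal, and locate Sry by homology to see how known Y behaves. Real Y can miss the cutoff, so leave intermediate regions unassigned.

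5. Confirm candidates by PCR in both sexes, looking for a male-only product and remembering that primers may also amplify a similar X copy. Replace any targets that prove to be Y.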